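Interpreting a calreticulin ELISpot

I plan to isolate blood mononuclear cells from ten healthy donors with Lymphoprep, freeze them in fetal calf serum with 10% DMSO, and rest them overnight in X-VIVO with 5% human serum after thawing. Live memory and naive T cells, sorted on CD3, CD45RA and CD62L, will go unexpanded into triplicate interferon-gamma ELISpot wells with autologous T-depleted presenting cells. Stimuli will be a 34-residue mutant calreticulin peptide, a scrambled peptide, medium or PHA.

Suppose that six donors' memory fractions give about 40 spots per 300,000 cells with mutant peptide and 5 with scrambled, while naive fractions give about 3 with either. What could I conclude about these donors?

The memory fractions give eight times as many spots with mutant peptide as with scrambled. The excess is 35 per 300,000, or roughly one responding cell in 8,600. Because the cells were not expanded, this reflects reactivity already present in the blood.

Could freezing have produced the pattern? It can reduce responses, and not always equally across subsets, but the key comparison is between wells of the same thawed, rested, live-sorted memory cells. To explain 40 spots against 5, freezing would have to create recognition of one peptide sequence, which it cannot do. The low naive counts are expected with fresh cells too, since specific naive precursors are rare and make little interferon-gamma in a short assay.

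You could conclude that these six healthy donors carry circulating memory T cells that recognise the mutant calreticulin peptide and respond with interferon-gamma. This points to earlier priming in the body by that sequence or a cross-reactive one.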